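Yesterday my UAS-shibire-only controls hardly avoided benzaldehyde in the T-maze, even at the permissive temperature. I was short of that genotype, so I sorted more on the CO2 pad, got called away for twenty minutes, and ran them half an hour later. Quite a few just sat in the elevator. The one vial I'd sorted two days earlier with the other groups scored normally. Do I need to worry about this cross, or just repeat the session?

Just repeat the session. Twenty minutes on CO2 with only half an hour to recover readily explains sluggish flies and poor avoidance, and your normally scoring vial suggests the cross is fine.

Exclude the runs with the freshly gassed flies, note why, and use new ones, since long exposures can have lingering effects. Sort in small batches, keep each under about five minutes on the pad, and allow at least 24 hours on food, ideally 48. Run the other genotypes alongside so the comparison is within one day.

Set up an extra bottle of that cross, and if you run short again, collect by aspirator. Only if rested flies also score poorly would I check their climbing and test the parental stock.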